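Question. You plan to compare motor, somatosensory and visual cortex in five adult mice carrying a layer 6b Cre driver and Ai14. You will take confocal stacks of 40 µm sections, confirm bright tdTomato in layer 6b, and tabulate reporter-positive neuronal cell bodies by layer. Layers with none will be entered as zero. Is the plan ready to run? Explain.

Model answer. A bright region is being used to support zeros elsewhere. That misleads when the thing sought gives a much weaker signal than the control, and so disappears under the same conditions. Thus Ai14 can reveal a dense thalamic projection but miss callosal axons, probably because they are fine and dispersed. Denying such a projection requires strong, unilateral Cre-dependent viral labeling, with inspection of both tract and target.

Here, however, the objects scored are cell bodies, just as in the control layer. Once recombined, the reporter fills them brightly, and an isolated soma needs no neighbors to be visible. No faint class of structure is being judged by a bright one. The plan is ready, and the counts can proceed as written.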